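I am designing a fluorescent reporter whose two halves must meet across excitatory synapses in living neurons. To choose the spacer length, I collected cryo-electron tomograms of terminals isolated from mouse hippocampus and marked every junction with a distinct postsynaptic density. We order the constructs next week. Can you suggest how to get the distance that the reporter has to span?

Ordinarily you would average all those junctions, but a distinct density does not guarantee native spacing. Terminals retaining just an open postsynaptic patch can measure around 40 nm, against 31 nm in intact cells, so your spacer could end up too long.

First, inspect each postsynaptic membrane in three dimensions, setting ambiguous ones aside. Next, measure open patches and sealed compartments separately within each preparation. The sealed group, expected near 32 nm, is your internal control. Design around that group, confirming it against intact neurons because the effect may depend on protocol.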